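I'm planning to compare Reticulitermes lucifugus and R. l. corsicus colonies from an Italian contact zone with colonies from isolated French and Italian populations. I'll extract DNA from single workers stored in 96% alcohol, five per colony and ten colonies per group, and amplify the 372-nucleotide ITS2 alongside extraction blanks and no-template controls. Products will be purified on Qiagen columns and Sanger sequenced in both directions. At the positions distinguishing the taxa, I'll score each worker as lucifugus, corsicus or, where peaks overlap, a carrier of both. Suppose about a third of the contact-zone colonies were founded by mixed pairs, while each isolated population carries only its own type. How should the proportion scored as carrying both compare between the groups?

Let's start with what reading overlapping Sanger peaks relies on. It works best for a single-copy diploid locus, where each parent contributes one allele and both amplify equally. Termites of both sexes are diploid and workers are sexually produced, so the inheritance fits. ITS2, however, sits in ribosomal arrays with many copies, so we need to ask whether both parents' contributions will be visible.

Concerted evolution tends to homogenise those arrays, but it acts over many generations. A worker from a mixed pair inherits arrays from each parent essentially intact. Unequal copy number could still shrink one peak, although the minor type would have to fall below roughly 15 to 20% of the product to be missed. That takes around a fivefold imbalance, which we have no particular reason to expect between such close relatives. If replacement reproductives have taken over and the types are segregating, some workers will carry only one, but five workers should usually still reveal a mixed colony.

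The method also assumes that the template comes from one organism, whereas a worker contains gut protists and material from nestmates. Could those create false carriers? Nestmate DNA should be a trace beside the worker's own, and protist ITS2 is so divergent that any co-amplification would give extra bands or generally unreadable traces. It would not give clean double peaks confined to our diagnostic sites.

So we expect roughly a third of contact-zone workers to be scored as carrying both, against essentially none in the isolated French and Italian groups. That means about three or four of the ten colonies, or 15 to 20 of the 50 workers. The carriers should cluster by colony, typically five out of five where the mixed founders are still the parents, and fewer where their offspring have interbred.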